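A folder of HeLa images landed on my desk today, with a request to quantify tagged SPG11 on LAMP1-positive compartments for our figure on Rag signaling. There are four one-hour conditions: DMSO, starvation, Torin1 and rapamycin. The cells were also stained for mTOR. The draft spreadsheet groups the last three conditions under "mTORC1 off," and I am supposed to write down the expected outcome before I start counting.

That grouping would average opposite responses. I need to sort these treatments by mTORC1's whereabouts: starvation sends it into the cytosol, while both drugs pin it to lysosomes, where it may keep AP-5/SPG11/SPG15 away. I will therefore predict SPG11 above DMSO with starvation and below DMSO with either inhibitor.

I will check the mTOR channel first, then count each condition separately using the same threshold. Drug-treated cells without spots stay in, since they are exactly what I expect. These images cannot prove competition, so I will only suggest it.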